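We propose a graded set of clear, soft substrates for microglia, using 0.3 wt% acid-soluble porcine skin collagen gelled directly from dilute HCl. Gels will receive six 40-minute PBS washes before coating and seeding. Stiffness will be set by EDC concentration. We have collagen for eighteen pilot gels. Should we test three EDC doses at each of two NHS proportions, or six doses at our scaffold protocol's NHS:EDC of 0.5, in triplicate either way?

Review: Crosslinker toxicity is the customary objection, but the cells arrive only after extensive washing.

More consequential is that the second design inherits a reagent balance from a different job. Conditions chosen to strengthen an existing solid have not necessarily been chosen to give fine control over a setting liquid. The balance between reagents can alter the shape of the whole dose curve, and sampling one curve more densely cannot reveal that a better one exists.

The inherited setting here is 0.5. In directly gelled tilapia collagen, that ratio gives a nonlinear stiffness response, whereas 0.1 gives a regular one and a wider range. Since the mechanism is unknown, I can only suspect the same of porcine collagen. If it holds, the six-dose pilot could persuade you that a serviceable material is hard to tune.

I favour the first design. Compare NHS:EDC ratios of 0.1 and 0.5 at 22, 50 and 100 mM EDC, with matched salt and no neutralizing buffer, which encourages cloudy fibrils. At 0.1, those doses take tilapia gels from about 150 to 1,500 Pa, while 10 mM is too little for stability and higher doses reach a plateau. Measure storage modulus at 37 °C after 24 hours. Adopt 0.1 if it gives the steadier, wider rise, and set your working doses from the porcine values.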